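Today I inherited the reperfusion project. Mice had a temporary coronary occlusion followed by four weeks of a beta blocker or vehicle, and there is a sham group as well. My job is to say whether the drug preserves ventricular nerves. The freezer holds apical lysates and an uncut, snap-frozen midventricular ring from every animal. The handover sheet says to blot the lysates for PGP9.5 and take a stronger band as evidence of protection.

That rule could give me the answer backward. PGP9.5, or UCHL1, is mainly a muscle protein in the mouse ventricle. Nerves account for perhaps a quarter at best, even in shams, and the increase after infarction comes from cardiomyocytes. If the drug dampened that increase while saving nerves, protected hearts could have weaker bands. Normalizing the lanes would not separate the two sources.

So the rings are my real experiment, and nobody must homogenize them. I'll start by cutting cryosections from one and post-fixing them to find out whether fine fibers are still recognizable.

If they are, I'll use three channels: PGP9.5, troponin T to identify myocytes, and tyrosine hydroxylase as a separate label for sympathetic axons. Border and remote fields need matching positions, wall depths and cutting orientations across animals.

The mask deserves most of my time. Myocytes beside the scar may be bright, so I'll set thresholds against muscle staining in the sham, vehicle and drug groups. An object qualifies only if it is shaped like a fiber and lies outside a myocyte. Mean field intensity would just repeat the blot's mistake.

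For each region, density will be fiber area over myocardial area, averaged per mouse and divided by the sham mean. I also need myocyte size, because a drug that limits hypertrophy could raise density without saving a single axon. Before comparing drug with vehicle, I'll overlay the masks on troponin and see whether tyrosine hydroxylase tells the same story.

The lysates are my fallback. Tyrosine hydroxylase over total protein would show sympathetic marker abundance only, as each fiber's content can shift. PGP9.5 would go into the report as total myocardial UCHL1.

I should treat that quarter as a rough ceiling, since the evidence is slim. Pinning it down in our strain would take denervated or cell-specific knockout hearts.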